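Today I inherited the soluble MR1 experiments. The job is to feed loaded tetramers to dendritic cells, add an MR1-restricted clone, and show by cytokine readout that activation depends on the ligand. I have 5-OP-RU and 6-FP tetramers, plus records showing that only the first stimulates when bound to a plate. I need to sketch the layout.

Most people would titrate the agonist and treat 6-FP as zero throughout. But those records only test direct recognition. Once dendritic cells are there to take it up, concentrated 6-FP tetramer can activate a clone, and I could overclaim specificity. That has been seen with just one clone, so I will check mine. Each agonist dilution gets a 6-FP partner, with dendritic cells present, read against both cell types without tetramer. I will look for a late rise and choose a dose below it where the agonist response is clear and still climbing.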